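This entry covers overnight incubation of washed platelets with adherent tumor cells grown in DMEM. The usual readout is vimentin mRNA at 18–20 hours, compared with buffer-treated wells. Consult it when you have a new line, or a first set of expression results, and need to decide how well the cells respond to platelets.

1. Add EGTA just before platelets, testing 0–3.5 mM with close spacing around 2 mM. Untreated medium can understate induction, probably because its calcium activates platelets prematurely.
2. Avoid routine excess, because induction can collapse above 3 mM.
3. Include buffer and TGF-β controls throughout, and inspect attachment, to reveal effects of chelation itself.
4. Classify the line at the best-inducing dose that leaves these unchanged, since 2 mM is only a lightly tested starting point.
5. Retitrate after changing medium, because the dose must roughly match its calcium.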